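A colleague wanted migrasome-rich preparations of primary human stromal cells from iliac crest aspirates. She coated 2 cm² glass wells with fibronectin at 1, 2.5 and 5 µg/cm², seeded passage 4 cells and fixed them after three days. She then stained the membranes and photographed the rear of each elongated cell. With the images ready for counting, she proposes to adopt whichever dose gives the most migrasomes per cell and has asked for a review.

The main weakness is that every well contains the same coating. The design assumes that migrasomes require locomotion, yet these cells also generate them while stationary, wherever an edge withdraws. A surface chosen for crawling can therefore lose on yield. The missing candidate is poly-L-lysine, which is likely to give higher one-day counts than fibronectin, collagen IV or laminins. Stronger fibre anchoring is the probable reason, although it is unclear whether more migrasomes form or more are kept.

She should repeat the work as follows.

1. Replace the dose series with poly-L-lysine versus fibronectin, both at 5 µg/cm². Each well takes 10 µg, supplied as 0.25 mL at 40 µg/mL.
2. Grow passage 3–5 cells in low-glucose DMEM containing 10% fetal calf serum, leaving gaps between neighbouring networks.
3. Bring paraformaldehyde fixation forward to about 24 hours. On fibronectin, a three-day wait tends to leave fewer migrasomes on cells and more lying detached.
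4. Label with fluorescent wheat germ agglutinin, and confirm identity in a sample with TSPAN4.
5. Capture every side of each cell, whatever its shape. Photographing only the rear overlooks networks around cells that never moved.
6. Count early triangular and mature rounded forms on fibres, including branches and tips, and tally loose ones apart.
7. Report the proportions of cells with fibres and with migrasomes from over 150 cells per replicate, and the median number per cell from over 50. Run three independent experiments and choose by the median, checking that all three agree.

The advantage of poly-L-lysine has not been widely confirmed, so the fibronectin wells are needed to show how much she gains. Fibronectin or laminin-411 would remain preferable if her goal were to study trails or a physiological substrate.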